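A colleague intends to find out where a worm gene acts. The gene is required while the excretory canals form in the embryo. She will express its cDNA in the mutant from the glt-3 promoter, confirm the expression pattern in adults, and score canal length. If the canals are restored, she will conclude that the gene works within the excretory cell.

The expression check comes too late in development. Existing glt-3 reporters, like those for pgp-12, label additional tissues in embryos, so other cells could supply the rescue. Restored canals would fit action in the excretory cell without demonstrating it.

She should examine a reporter with the same fragment and copy number in whole embryos, across the time the gene is required. If it appears elsewhere, the 785 bp upstream of the T28H11.8 start codon offers a driver detectable only in the excretory cell. I recommend adding the embryo imaging now and cloning that construct alongside.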